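Dear Amara,

Scan a mouse an hour after injecting the contrast agent Fenestra LC, and you might decide that its spontaneous pancreatic tumour takes up none. Yet by the next day the tumour can be patchily bright. Nobody knows how it retains the agent.

Likewise, some isolates of the cattle bacterium Campylobacter fetus make hydrogen sulfide too slowly to blacken a test strip by day three. They get classed as non-producers, though most would show by day five. In each case, "not yet" is recorded as "never". Now to your plan.

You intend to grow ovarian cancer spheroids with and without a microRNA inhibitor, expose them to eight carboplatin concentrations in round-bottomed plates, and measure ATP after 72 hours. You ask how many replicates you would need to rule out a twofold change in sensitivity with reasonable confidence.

That calculation assumes that one reading catches the finished response. If the process is still under way, replication only measures an interim state more precisely. Your ATP reading corresponds to the early scan or strip, and cell death to the signal still developing. Carboplatin-damaged cells probably linger before dying, so you could confidently exclude a difference that has yet to emerge.

In monolayers, matching carboplatin curves at 72 hours can conceal large resistance, however tight the replicates and even when another drug shows a shift. That rests on one cell line, and I can only suspect it in spheroids. So spend your plates first on three independent experiments, each with 72-hour and 120-hour exposures. Start the spheroids small enough to grow throughout, extend the doses downward, and normalize each line to its own untreated wells at each time. Then size the main experiment from the scatter of the log IC50 ratios at 120 hours.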